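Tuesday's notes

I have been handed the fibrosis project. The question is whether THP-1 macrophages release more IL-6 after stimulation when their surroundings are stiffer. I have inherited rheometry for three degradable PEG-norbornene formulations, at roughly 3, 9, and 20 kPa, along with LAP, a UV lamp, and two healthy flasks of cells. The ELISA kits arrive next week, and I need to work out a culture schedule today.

Most people would begin by putting PMA in both flasks, and I am tempted too, since one macrophage batch would give every gel the same input. But macrophages lifted from plastic can fare badly in a photopolymerization that leaves monocytes healthy. Radicals are the main suspect, though detachment and ligand choice might matter. A good count before casting would not protect me. So the cells go in as monocytes, and PMA comes afterward.

My starting recipe, in PBS, will be 7 mM norbornene groups on eight-arm PEG, 5 mM crosslinker thiols, 2 mM laminin-derived peptide, and 2 mM LAP. I will use 5 million untreated cells/mL in every formulation and cure thin 30 µL gels at 365 nm and 10 mW/cm² for two minutes.

Each gel then gets 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA, apart from my no-PMA controls. I will wash at least twice and move to PMA-free medium before stimulating. If baseline IL-6 is high, I will pilot a rest or longer washes.

Can I trust this at 20 kPa? I cannot yet, because the support comes from one formulation near 2.6 kPa, and other labs have had mixed results. All three formulations need two checks.

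For survival, I will count live and dead cells in confocal stacks on days 1, 3, and 7. For identity, I will digest about four pooled gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, pipetting every ten. After five minutes at 150 × g, I will stain CD11b, fix, permeabilize, and stain CD68. By flow, the cells should resemble plastic-differentiated macrophages more than my untreated gel controls.

Finally, I will divide IL-6 by viable cell number. Otherwise I could mistake unequal survival for a stiffness response.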